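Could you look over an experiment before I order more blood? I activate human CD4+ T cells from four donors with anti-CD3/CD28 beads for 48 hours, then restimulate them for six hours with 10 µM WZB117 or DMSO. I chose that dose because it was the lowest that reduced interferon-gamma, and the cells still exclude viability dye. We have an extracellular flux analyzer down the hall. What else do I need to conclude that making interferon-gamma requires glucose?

You need to know what that dose does to respiration. In these cells, WZB117 lowers oxygen consumption from 1 µM but fully blocks glycolysis only near 100 µM. Your cells could be alive, still using glucose, and making less cytokine because they respire less. Titrate against both pathways together.

1. Put activated cells in glucose-free flux medium containing glutamine. Record baseline oxygen consumption rate (OCR) and extracellular acidification rate (ECAR).
2. Inject vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug into separate wells, and record for about 25 minutes. This stage matters most, because an OCR drop without glucose present cannot reflect blocked import.
3. Add glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L to confirm that the acidification is glycolytic. Compare time-matched wells, since glucose itself lowers OCR.
4. Calculate glycolytic inhibition as 1 − ΔECAR(drug)/ΔECAR(vehicle), where ΔECAR is the rise after glucose. For retained respiration, divide OCR just before glucose by baseline OCR, then divide by the same ratio for vehicle.
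5. Accept only a dose that strongly inhibits glycolysis while respiration and viability stay within vehicle variation across donors. Recheck it over six hours in your culture medium, because serum and glucose may shift potency.
6. Expect that no dose may pass. In that case, describe WZB117 as inhibiting both pathways, and test your hypothesis by glucose withdrawal and add-back or galactose substitution. Screen any replacement drug the same way.

Also try a respiratory inhibitor dosed to match the OCR drop. If it reproduces the cytokine loss, your WZB117 result cannot establish glucose dependence.

These thresholds rest on limited evidence from short, serum-free exposures, and other labs' results are mixed, so measure the drop yourself. Neither direct mitochondrial inhibition nor its effect on cytokines has been established.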